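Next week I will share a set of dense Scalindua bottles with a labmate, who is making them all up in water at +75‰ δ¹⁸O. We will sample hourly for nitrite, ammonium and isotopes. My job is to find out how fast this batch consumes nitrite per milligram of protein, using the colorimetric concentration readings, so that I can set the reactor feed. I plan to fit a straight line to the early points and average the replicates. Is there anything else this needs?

The detail that matters is that my rate comes from colorimetric concentrations. No isotope ratio or fitted isotope effect enters my calculation.

Dense Scalindua in labelled water does call for care when someone fits oxygen isotope effects. Those estimates drift with water δ¹⁸O, so that job needs about four graded waters, separate fits, and a reported range if they disagree. But swapping an oxygen atom between nitrite and water leaves the amount of nitrite unchanged. Whether the drift comes from the exchange model, the isotope calibration or something else in those fits, it has no route into my slope. At +75‰, ¹⁸O is still only about 0.2% of the water's oxygen, so I needn't worry about the label slowing the cells either.

Extra waters would therefore add nothing to my answer. I will calibrate the assay with standards in the same medium, regress nitrite concentration on time over the linear stretch, and divide each bottle's consumption rate by its protein concentration. Then I will average the replicates, note their standard deviation and use that rate to set the feed.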